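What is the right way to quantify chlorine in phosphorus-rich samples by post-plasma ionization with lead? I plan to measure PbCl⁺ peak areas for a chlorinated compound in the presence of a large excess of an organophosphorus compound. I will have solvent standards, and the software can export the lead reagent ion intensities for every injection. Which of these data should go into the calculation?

The usual move is to divide each area by the fraction of reagent ions left at the apex, but those ions can fall further than the chlorine signal. With chloramphenicol and about 500 µmol/L phosphorus as glyphosate, they drop nearly a third while the PbCl⁺ area drops about a tenth. Scaling then reports roughly 30% more chlorine than was added. That behavior is known on one instrument, so check your own matrix using chlorine itself.

Inject solvent and matrix, each with and without 20 µmol/L added chlorine, and calculate from the areas:

Response ratio = (spiked matrix − unspiked matrix) / (spiked solvent − unspiked solvent).

The subtractions stop existing chlorine from concealing a loss. This approach isn't proven more accurate than scaling, though it directly measures the response you need. A reagent ion dip is still a useful sign that matrix has arrived.

If the ratio is acceptably close to one, use your solvent standards. Otherwise dilute, match the standards to the matrix or use standard addition, subtracting the reagent blank whichever you choose.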